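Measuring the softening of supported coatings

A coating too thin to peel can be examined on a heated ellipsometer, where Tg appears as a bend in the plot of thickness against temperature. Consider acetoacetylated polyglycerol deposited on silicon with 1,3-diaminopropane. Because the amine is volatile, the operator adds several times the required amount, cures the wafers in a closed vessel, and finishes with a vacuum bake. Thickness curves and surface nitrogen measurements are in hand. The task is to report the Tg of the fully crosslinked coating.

One generously dosed formulation cannot supply that value. The procedure assumes that baking drives off spare diamine while transamination turns dangling amines into crosslinks. Long diamines behave that way. A dangling 1,3-diaminopropane, however, probably adds to its own enamine to give a hexahydropyrimidine, a cyclic aminal that connects no chains and persists through baking. Tg then passes through a maximum near stoichiometry. Easy evaporation from a thin layer is no guarantee against this, because the ring is covalently bound.

Begin with the ring size, n + 3, where n counts the atoms between the nitrogens. Here it is six. Other 1,3-diamines and 1,2-diamines deserve suspicion by analogy.

Next, and most importantly, vary the feed. Start at 1.0–1.2 amine groups per acetoacetate and take small steps up to 2.5, keeping evaporation losses consistent. Report the maximum Tg with its feed. Coat control wafers with a long diamine, whose Tg should level off, and adopt that diamine if dosing cannot be controlled.

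Take infrared spectra on both sides of the bake. Curing replaces bands at 1739 and 1714 cm⁻¹ with bands near 1649 and 1597 cm⁻¹. Recovery of 1739 alongside a band near 1238, without the ketone at 1714, points to aminal.

Record how wide the bend in each thickness curve is, and fit the baselines well outside it. Then measure swelling in solvent vapor to compare crosslinking. Nitrogen content is no substitute, since it may appear stoichiometric in a coating with depressed Tg.

To see whether bonds still exchange, cool companion material at 0.005–0.1 K/s in a chip calorimeter and reheat at 50–1000 K/s. Look for another endotherm above the glass transition. Plotting ln(β/T²) against 1/T, with heating rate β and absolute event temperature T, gives a slope of −Ea/R.

These feed limits are approximate and the mechanism is inferred from a single polymer, so retain the swelling check.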